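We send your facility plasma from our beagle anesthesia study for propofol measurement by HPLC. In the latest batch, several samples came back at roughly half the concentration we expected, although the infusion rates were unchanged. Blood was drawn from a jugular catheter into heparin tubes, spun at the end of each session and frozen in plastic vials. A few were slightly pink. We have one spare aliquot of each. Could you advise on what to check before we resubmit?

Please hold on to the spares while you check how the low samples were drawn. Our best bet is dilution by catheter flush, which can easily halve occasional samples. Compare total protein in low and normal samples from the same dog, using a drop on a refractometer when the spares are thawed. A matching fall points to dilution, which reassaying won't fix. In future, discard at least three dead-space volumes first.

Next comes handling. Propofol associates with red cells and sorbs to some plastics, so see whether the low samples waited longest or went into different vials. Keep blood chilled, spin within 30 minutes at about 1,500 g for 10 minutes, and freeze at -80 °C in glass or polypropylene. Slight pinkness indicates mild hemolysis, which alone is unlikely to halve the result.

If the low values cluster in one dog or session, check the syringe volume delivered, the infusion line and whether the dog seemed light. The results may be real, particularly early in an infusion or with high cardiac output.

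Send us the affected sample IDs so we can review their chromatograms, internal standard recovery and quality controls. Then ship two or three low spares and two normal ones on dry ice, with blank plasma if available. If the repeats come back as expected, we should rerun the rest.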